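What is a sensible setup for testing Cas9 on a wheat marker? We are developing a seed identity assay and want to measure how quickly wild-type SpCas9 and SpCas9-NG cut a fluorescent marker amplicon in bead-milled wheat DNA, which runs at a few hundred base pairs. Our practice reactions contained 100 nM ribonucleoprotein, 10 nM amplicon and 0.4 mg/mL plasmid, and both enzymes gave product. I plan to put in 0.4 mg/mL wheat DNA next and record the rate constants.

Run a dose series of the wheat DNA itself before settling on a concentration. Your plasmid result does not establish a workable dose, because fragmented genomic DNA can inhibit much more strongly at equal mass. At several tenths of a milligram per milliliter, wild-type may rise quickly and stop with most of the marker uncut, while a PAM-relaxed enzyme may never leave baseline. Rate constants alone would miss the first outcome and be meaningless for the second.

1. Prepare wheat DNA for final concentrations of 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, plus your intended 0.4. Give plasmid its own series if you want it as a reference.
2. Check active enzyme from the endpoint of a reaction with equimolar enzyme and amplicon. Only about half may be active, which reduces your real excess.
3. Combine the amplicon and background first, and add ribonucleoprotein last.
4. Take samples from the first seconds through about two hours. A low plateau can arrive early. When nothing happens, reduce the wheat DNA before trying longer times.
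5. Express product as a fraction of all the amplicon and fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)). Drop the second term if it is poorly defined. Let the amplitudes float and report them with the rates. Setting the last point to 100% would erase much of the inhibition.
6. Compare the enzymes at a dose where both give measurable product, and list flat curves as below your detection limit.
7. Repeat with another guide, and run a gel shift with catalytically inactive Cas9. Lower marker occupancy in wheat DNA would support sequestration of the enzyme.

The evidence behind these expectations is narrow, resting on commercial sheared salmon DNA and one plasmid. Sequence diversity and fragment ends are both possible causes. Wheat may behave differently, and your dose series will show by how much.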